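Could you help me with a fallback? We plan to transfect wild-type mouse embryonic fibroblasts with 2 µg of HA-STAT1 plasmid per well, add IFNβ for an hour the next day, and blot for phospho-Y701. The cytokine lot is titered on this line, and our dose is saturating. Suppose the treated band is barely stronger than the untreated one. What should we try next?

Most people would suspect weak interferon, but a saturating dose of a lot titered on your own cells makes that unlikely. I would look instead at how much of the readout protein you are adding. When a pathway component is far more abundant than usual, it may be switched on without its receptor, leaving stimulation little to add.

Transiently overexpressed STAT1 can behave this way, gaining Y701 phosphate from an unidentified kinase with no type I interferon signaling. Your baseline would be inflated, and you would call responsive cells sluggish. Not every lab sees this, and nobody knows why.

So next, find the source of the resting band. Transfect wild-type and IFNAR1-knockout cells with a descending series, say 2, 0.5 and 0.1 µg, each with and without IFNβ. Include untransfected and empty-vector wells. Signal that appears with empty vector and disappears in the knockout points to secreted interferon. Signal that climbs with STAT1 dose and survives in the knockout points to overexpression. In that case, look for a dose with a quiet knockout and a clear wild-type response. That remedy is untested, so be ready to use endogenous STAT1 in untransfected cells.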